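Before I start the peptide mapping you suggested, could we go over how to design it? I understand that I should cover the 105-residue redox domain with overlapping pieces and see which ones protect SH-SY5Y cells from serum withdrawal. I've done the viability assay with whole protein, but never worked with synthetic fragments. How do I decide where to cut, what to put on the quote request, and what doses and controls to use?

I'd start with 15-mers offset by five residues, which covers the domain in 19 peptides and keeps every stretch of up to 11 residues intact somewhere. Ten 20-mers overlapping by about ten are cheaper, at lower resolution.

1. Adjust the cuts so that one peptide has the redox motif near its centre, and avoid splitting known surface loops.
2. Request 2 to 5 mg each at 95% purity, aliquoted, with HPLC, MS and net peptide content. Specify acetylated and amidated ends, reduced cysteines, and acetate or chloride salt, since TFA can affect viability. Caps mimic the internal chain, and short peptides with terminal cysteines may damage cells if left uncapped. Suppliers default to free ends, so check for Ac- and -NH2 on the certificate.
3. Screen at 1, 10 and 100 µM, adding the molar dose at which whole protein works. Keep your established timing, with triplicate wells in three independent runs. Dissolve cysteine peptides fresh and keep DMSO matched, ideally at 0.1% or less.
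4. Put full serum, serum-free vehicle and whole protein on every plate. Include peptide without cells, because thiols can reduce MTT and resazurin directly, and peptide on unstressed cells to check toxicity.
5. Confirm hits with a second readout, a scrambled version and cysteine-to-serine variants, then trim the ends to find the minimum, keeping every version capped.

Two overlapping hits point to their shared sequence. If nothing protects, activity may need the fold or cell entry, so test the intact recombinant domain before ordering more fragments.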